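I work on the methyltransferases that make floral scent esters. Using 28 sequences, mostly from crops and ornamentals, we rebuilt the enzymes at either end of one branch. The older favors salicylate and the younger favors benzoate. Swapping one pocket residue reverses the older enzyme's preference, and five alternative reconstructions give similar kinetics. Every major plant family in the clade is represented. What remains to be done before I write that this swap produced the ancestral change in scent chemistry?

Sample deeply inside each plant family, above all among its early-branching wild members, using transcriptomes as well as genomes and adding close outgroups. Your cultivated representatives may have acquired the residue separately, which a thin tree can misread as shared inheritance. All five alternatives come from that same sample, and their kinetics show only that the swap works.

With the larger alignment, estimate a new tree, new ancestors and a new substitution list. Read the site's posterior support at each node and count the gains. If early offshoots lack the residue while scattered younger clades have it, suspect later origins. Nobody has established how many sequences suffice, so rerun on progressively larger subsets until the assignment stops moving. If the swap needs multiple nucleotide changes, look for intermediates too.

Next, assay the updated candidates, singly and together, in the updated older enzyme, and confirm the best in a second reconstruction. Do not dismiss a weaker one that is securely placed. Until timing and activity agree, describe your swap as sufficient in this background, with its age dependent on sampling.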